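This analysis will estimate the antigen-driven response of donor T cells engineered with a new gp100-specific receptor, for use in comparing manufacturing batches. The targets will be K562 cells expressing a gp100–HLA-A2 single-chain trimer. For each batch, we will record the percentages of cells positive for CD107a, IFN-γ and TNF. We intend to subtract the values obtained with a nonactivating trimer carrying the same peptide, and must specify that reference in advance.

The candidate reference will be the gp100 trimer with V152E in its mature heavy chain. We will not default to K66A, because it remains stimulatory for some T cells, and subtracting a real response would understate potency. V152E silences a hepatitis B-specific line that K66A does not, along with one unrelated receptor. As this is established only on CHO cells and for those specificities, qualification will precede any subtraction.

Wild-type and mutant trimers will be expressed transiently in K562 cells and matched by total surface HLA-A2 staining. A silent mutant with lower expression will be considered uninterpretable. The engineered T cells will then spend three hours with each target or with untransfected K562 cells.

The candidate will pass if wild type activates and the mutant resembles untransfected targets on all three markers, with the same outcome in stable clones. Residual activation will prompt a screen of other helix substitutions. Batch values will be calculated as wild type minus reference only after a reference has passed.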